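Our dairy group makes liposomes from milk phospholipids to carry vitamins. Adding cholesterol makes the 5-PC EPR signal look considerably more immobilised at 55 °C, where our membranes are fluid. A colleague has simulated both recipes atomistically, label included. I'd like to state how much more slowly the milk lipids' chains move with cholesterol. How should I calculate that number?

They may not relax more slowly at all. For fluid DPPC in simulation, expect the label to take about twice as long with cholesterol, while the native upper chain becomes far more ordered at almost the same correlation time. Results differ among labs, and milk lipids may behave otherwise, so check directly.

For each main lipid class, cross the two C–H vectors at sn-2 carbon 5 and normalise to get u. Treat sphingomyelin separately, as it has no sn-2 chain. Do likewise with the label's N–C vectors. Average [3(u(0)·u(t))² − 1]/2 over molecules and origins, and make sure the curve flattens.

Now fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², leaving both order and times free. This is the crucial step, because deducing time from order through a cone with fixed diffusion builds in a speed-up.

Your number is the host's wτ1 + (1 − w)τ2 with cholesterol divided by that without. Quote the change in order S beside it. Converged simulated spectra can validate the label, but confirming the host requires something like NMR relaxation.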